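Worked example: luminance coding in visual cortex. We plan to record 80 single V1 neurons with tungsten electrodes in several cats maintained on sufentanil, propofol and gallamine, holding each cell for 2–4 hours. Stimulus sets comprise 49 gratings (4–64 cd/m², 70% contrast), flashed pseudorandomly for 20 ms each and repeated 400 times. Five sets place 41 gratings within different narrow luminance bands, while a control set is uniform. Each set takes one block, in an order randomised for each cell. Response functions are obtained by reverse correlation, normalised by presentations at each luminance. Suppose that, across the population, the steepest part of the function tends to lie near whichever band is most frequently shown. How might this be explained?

Reverse correlation relates spikes to the gratings shown shortly before them. Dividing by the number of presentations at each luminance gives the response per flash, so a band cannot appear more effective merely because it is shown more often. The steepest part of the resulting function is where a small luminance difference changes firing most. Each block lasts about six and a half minutes (49 × 400 × 20 ms), ample time for adaptation operating over fractions of a second to tens of seconds to settle.

Could drifting anaesthetic depth or excitability over 2–4 hours move the functions instead? It could alter an individual cell's responses between blocks, but to create this pattern it would have to follow the luminance band being presented. Block order is randomised separately for each of 80 cells, so drift adds scatter without systematically aligning the slopes with the bands.

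The explanation is therefore adaptation to the recent luminance distribution. A neuron has a limited range of firing rates, and adjustments of gain and threshold shift its operating range towards higher luminances when bright gratings dominate and towards lower ones when dim gratings dominate. Retinal light adaptation, thalamic processing and cortical mechanisms can all contribute to the shift recorded in V1. Placing the steepest slope near the common luminances gives the finest discrimination where most stimuli fall, at the cost of coarser discrimination among rare ones, as efficient coding predicts.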